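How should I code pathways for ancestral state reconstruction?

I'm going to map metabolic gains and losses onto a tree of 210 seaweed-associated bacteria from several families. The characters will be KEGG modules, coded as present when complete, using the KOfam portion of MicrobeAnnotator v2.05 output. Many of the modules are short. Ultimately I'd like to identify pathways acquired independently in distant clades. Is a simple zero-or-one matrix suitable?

You will need an unknown state too, and the calls need filtering first. Your annotator applies no score filter to KOfam profiles that lack a bit score threshold. Where one KEGG Ortholog (KO) completes a module, poor hits can make it appear across unrelated families. Your reconstruction could read that pattern as repeated acquisition.

Cross-reference your calls with the thresholdless KOs in the release you use. Look at their e-values, discard the matches and score the modules again, taking the accepted hit with the smallest e-value per protein. Code cells that change as unknown. Some discarded genes may be real, and zeros could create false losses.

Strict thresholds also leave gaps, especially in little-studied families. For each unassigned protein, search the unfiltered results for hits scoring at least half an existing threshold, with e-values up to 1e-5. Accept the KO if those hits are unanimous, and flag it as having less support than a passing hit.

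Reconstruct from that revised matrix. Before claiming an acquisition based on a short module or flagged call, verify its reference alignments, conserved domains and genomic neighbors.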